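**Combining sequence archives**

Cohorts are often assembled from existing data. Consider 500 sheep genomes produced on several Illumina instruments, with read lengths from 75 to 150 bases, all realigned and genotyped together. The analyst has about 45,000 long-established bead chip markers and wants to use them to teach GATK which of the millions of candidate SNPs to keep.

A marker's reputation does not guarantee its quality in a particular dataset. Shorter reads, for example, may map poorly where a chip performs perfectly. Recalibration treats such sites as models of correctness, and demanding 99.9% sensitivity forces acceptance of nearly all of them, together with errors that resemble them.

The analyst should therefore look up each marker in the combined callset and reject it if QD < 2, FS > 60, MQ < 40 or SOR > 3. The retained markers alone supply both training and truth for recalibrating the entire raw callset.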